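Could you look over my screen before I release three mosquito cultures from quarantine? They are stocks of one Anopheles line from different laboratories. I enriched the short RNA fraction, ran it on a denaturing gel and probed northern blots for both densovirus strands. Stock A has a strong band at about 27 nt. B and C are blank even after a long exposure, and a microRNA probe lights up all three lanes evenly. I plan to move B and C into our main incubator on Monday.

Your probes saw only the short RNA fraction, so a band depends on the cells cutting viral transcripts into small pieces. A persistently infected stock may make essentially none, even when a sister stock makes plenty. Stock A and the microRNA show that the blot works, but no exposure can reveal molecules that were never made.

Keep all three in quarantine, with B and C listed as undetermined, and test each directly.

1. Extract unfractionated RNA and prepare untreated, DNase-treated and RNase-treated portions.
2. Make random-primed cDNA, with matching reactions lacking reverse transcriptase.
3. Amplify two densoviral regions and a ribosomal protein gene, alongside positive and water controls.
4. Read DNase-resistant signal that needs reverse transcriptase as transcripts, and RNase-resistant signal as DNA.
5. Require both viral amplicons to agree. A's band could be piRNAs from an integrated fragment, so include regions outside the probed segment.

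Release B or C only on a controlled negative. A confirmed positive means infection, however blank the lane was.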